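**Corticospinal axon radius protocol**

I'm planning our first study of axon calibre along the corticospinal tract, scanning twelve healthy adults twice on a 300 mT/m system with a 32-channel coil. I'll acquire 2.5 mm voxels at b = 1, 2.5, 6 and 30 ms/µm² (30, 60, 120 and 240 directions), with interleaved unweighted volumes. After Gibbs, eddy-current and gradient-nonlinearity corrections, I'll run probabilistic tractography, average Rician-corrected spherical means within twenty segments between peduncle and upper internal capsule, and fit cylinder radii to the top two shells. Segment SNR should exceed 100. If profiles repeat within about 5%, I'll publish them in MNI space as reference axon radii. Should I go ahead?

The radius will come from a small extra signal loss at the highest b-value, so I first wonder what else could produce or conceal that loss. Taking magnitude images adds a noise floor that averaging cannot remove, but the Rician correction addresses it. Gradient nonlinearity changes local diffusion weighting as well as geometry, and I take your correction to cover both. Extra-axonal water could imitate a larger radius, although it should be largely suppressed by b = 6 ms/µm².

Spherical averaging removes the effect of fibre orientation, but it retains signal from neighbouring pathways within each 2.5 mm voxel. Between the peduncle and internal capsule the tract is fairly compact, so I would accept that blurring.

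The average also retains water restricted inside glia, whose decay could pass for axon width and would recur in both scans. Could these data expose such a contribution? The means alone cannot, since two shells exactly determine an amplitude and a radius. However, a single cylinder compartment imposes the same width-dependent loss on every harmonic order. In this coherent tract, the second-order signal, called the spherical variance, should therefore return the same radius. Cells arranged differently from axons risk pulling the estimates apart. The variance is no guaranteed cure, because it cancels round somas but can retain their processes.

I would acquire the data as planned and derive both radii from b = 6 and 30, taking parallel diffusivity from b ≤ 6, to see whether they agree about as well as repeat scans do. If they differ systematically, beyond what noise or plausible diffusivities explain, I would report both as effective MR radii rather than reference axon radii, leaving the cause open.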